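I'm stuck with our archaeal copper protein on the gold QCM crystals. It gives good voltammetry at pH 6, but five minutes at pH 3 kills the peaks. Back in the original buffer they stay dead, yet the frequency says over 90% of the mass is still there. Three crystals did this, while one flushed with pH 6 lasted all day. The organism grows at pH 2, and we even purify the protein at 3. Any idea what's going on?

My best bet is that acid irreversibly changes the protein's structure against the surface, leaving it attached but inactive. Purification at pH 3 only shows stability in solution, and an electrode can distort a highly charged protein even at its native pH.

The next possibility is copper loss, which would remove well under 1% of the mass. You probably purify the Cu(II) form, whereas scanning makes Cu(I), whose ligands protonate more readily. Less likely, the protein settles into an orientation with the copper too far from the gold. Your data don't yet separate these.

The quickest test is to give a dead film 50 to 100 µM copper sulfate in MES at pH 6 for thirty to sixty minutes, rinse well and scan in copper-free buffer. Treat a protein-free crystal the same way, since surface-bound copper gives its own peaks. Recovery at the original midpoint is good evidence of metal loss, although failure doesn't exclude it.

Then expose a fresh film to pH 3 for five minutes at open circuit, returning to pH 6 before scanning. If it survives, reduction in acid is the trigger, so hold it oxidised during the exchange and take just a few fast scans. If it dies anyway, or your earlier exposures were already at open circuit, suspect the surface. Use your purification buffer for this test if you can, to exclude a harmful ingredient such as citrate, which binds copper. A shifted amide I band in surface infrared spectra would support a structural change, although reorientation can also shift it.

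For a gentler surface, try a hydroxyl-terminated thiol monolayer about six carbons long, formed overnight from 1 mM total thiol in ethanol. It keeps the protein off bare gold and, unlike a carboxylate layer, doesn't change charge over this range. Mix in methyl-terminated thiol only as needed for binding, since hydrophobic surfaces can also distort proteins.

Treat each acid step as potentially one-way, and collect essential data at pH 6 first. Find each surface's limit by stepping down half a pH unit at a time, using a fresh film per step and rechecking its peak area at pH 6. Get the most acidic points by mediated optical titration in solution.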